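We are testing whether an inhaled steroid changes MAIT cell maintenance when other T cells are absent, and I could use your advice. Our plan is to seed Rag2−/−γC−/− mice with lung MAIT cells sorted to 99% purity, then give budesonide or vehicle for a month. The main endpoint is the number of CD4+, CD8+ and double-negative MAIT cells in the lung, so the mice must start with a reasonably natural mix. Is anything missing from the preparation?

Your plan needs a cleanup after transfer, since that remaining 1% can expand roughly tenfold in share before the steroid begins.

Record the input subsets and deliver 10^5 cells intravenously. Two days later, administer 0.1 mg anti-CD4 with 0.1 mg anti-CD8 intraperitoneally. Repeat on day 5 or 6, end the course there, and begin budesonide on day 14 or later.

This is compatible with your endpoint, however odd that seems. A population can express a depleting antibody's target and still be well represented after it expands. Expect conventional T cells to disappear and MAIT cells to settle near their usual frequency, with an approximately wild-type mix of the three subsets.

Because that expectation rests on sparse, descriptive evidence, harvest some recipients with and without antibody before starting the drug. Confirm clearance of tetramer-negative T cells and compare absolute subset counts, making sure that bound antibody is not blocking your stains. Give the steroid and vehicle arms identical antibody courses, and add hosts given antibody alone if you also measure lung inflammation.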